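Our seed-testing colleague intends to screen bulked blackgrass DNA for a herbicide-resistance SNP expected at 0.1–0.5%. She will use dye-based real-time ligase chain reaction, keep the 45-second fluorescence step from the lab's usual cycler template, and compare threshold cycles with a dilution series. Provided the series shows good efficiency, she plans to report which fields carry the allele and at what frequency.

Good efficiency cannot show that such scarce alleles will stand clear of background. In the same kind of assay for ovine PRNP V136, ten extra seconds of read hold increase wild-type signal and worsen detection and quantification limits about threefold, with no change in efficiency. Whether blackgrass probes behave alike is unknown, but trimming the hold is cheap, and missing early resistance is not. She should replace the inherited 45 seconds with the minimum that gives dependable readings on her cycler, then run her standards and field samples at that setting.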